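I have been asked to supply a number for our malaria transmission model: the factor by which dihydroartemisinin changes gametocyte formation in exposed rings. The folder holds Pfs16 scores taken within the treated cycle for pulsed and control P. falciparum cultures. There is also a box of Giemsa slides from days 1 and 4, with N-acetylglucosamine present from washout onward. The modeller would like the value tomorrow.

Dividing the Pfs16 scores would be quickest, but the model needs actual gametocytes. Freshly treated rings may express that protein without developing further, so I could build in transmission that never happens. That possibility rests on little evidence, but my slides let me check.

For each arm, I'll count unmistakable D-shaped or elongated gametocytes per red cell on day 4 and divide by day-1 parasitaemia. I'll send the treated rate divided by the control rate, together with both gametocytaemias. If only Pfs16 goes up, I'll tell the modeller that induction remains unconfirmed.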